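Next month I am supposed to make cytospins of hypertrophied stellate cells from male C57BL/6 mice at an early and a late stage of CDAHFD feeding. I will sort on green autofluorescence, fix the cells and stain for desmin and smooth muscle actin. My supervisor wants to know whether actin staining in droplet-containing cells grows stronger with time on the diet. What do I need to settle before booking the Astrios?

The gate comes first, because my comparison depends on having cells with recognizable droplets. Chasing the strongest side scatter would fill my slides with opaque cells that have none to see. About three in four would look like that, compared with one in two from the medium band, and all would register as bright green. I suspect such cells are dead or harmed, but can't be sure. Either way, a different mixture at each stage could confuse my staining comparison.

Trypan blue only tells me something before fixation. On each isolation day, then, I'll sort a few cells from both bands and examine them fresh under phase contrast, alongside cells that haven't been through the machine. Intact fractions swing widely between preparations, so one check won't cover the project. I'll also spin extra cells and score staining only in those with discrete droplets.

If the pilots clearly favor the medium band, I'll put a ceiling on scatter at both stages. Without that advantage, I'll spin down the whole bright population.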